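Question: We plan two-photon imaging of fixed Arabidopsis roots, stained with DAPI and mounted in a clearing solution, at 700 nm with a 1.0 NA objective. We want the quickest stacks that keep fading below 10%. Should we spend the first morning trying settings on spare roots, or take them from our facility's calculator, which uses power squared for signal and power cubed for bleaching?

Best answer: The calculator applies one relationship to whatever you put under the lens. When a relationship was learned on other material, its predictions lean towards that material. People estimating bacteria in soft agar meet this when they borrow the density at which broth turns cloudy. Apparently clear agar can hold far more cells than they predict, possibly in part because its haze conceals them.

Your calculator reflects dyes that bleach very steeply with power. I suspect that it will exaggerate the penalty for going faster, and leave you with needlessly slow stacks.

Use the spare roots, because cubic bleaching can't be assumed for DNA stains. Fixed DAPI in antifade near 590 nm has a bleaching exponent above 1 but no higher than 2, and a signal exponent around 1.7. There, tripling power should give 3–9 times faster fading and roughly unchanged bleaching at equal counts. The reason is unknown, and your wavelength and mountant differ, so don't simply borrow those figures either.

At three or more powers, measure signal per frame, S, and fading rate per frame, k, on fresh fields. Work out the frame number, N, that gives enough photons. For exponential fading, choose the fastest setting with kN below about 0.1, then verify the loss on a complete stack.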